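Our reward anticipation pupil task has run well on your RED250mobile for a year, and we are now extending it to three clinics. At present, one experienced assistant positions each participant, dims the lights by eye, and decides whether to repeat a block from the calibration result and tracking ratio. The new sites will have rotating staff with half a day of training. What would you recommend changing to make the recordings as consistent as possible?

I'd turn your assistant's judgement into measured settings, starting with lighting. Block daylight, use identical lamps and screens with locked brightness, and match your current room's lux at eye position. Fix the geometry with a chin rest or marked furniture at your present distance, typically 60 to 65 cm.

Replace tracking ratio with a script reporting valid pupil samples (positive diameter, no blink label) and the longest gap for each eye. SMI's ratio doesn't count blinks as lost, and long dropouts can be labelled as blinks, so a block that needs repeating can still score well. Reasonable starting rules are validation within 1 degree, 80% valid samples per trial in the analysed eye, no baseline gap over 500 ms, and one repeat if over a quarter of trials fail. Tune these on last year's recordings, and keep both attempts, since repetition can change reward responses.

Spend the training on practice sessions with a one-page checklist, including someone in glasses. Run the same few volunteers at every clinic before launch, then review quality weekly.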